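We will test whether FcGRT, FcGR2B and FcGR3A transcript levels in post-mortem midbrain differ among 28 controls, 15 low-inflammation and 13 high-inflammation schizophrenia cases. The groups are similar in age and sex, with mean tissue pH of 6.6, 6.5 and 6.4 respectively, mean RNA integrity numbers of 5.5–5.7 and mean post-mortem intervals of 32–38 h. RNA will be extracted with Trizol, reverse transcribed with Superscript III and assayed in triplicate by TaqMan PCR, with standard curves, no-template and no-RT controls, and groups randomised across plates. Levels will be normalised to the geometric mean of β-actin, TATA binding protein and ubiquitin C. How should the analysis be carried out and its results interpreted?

Once the negative controls and standard curves pass, triplicates will be averaged and divided by the reference geometric mean, giving one value per donor per gene. Log-transformed values will be compared by analysis of variance, with correction for three genes and adjusted pairwise comparisons.

Tissue pH is lowest in the high-inflammation group, which raises the question of whether poorer RNA could mimic a group effect. However, the means span only 0.2 pH units, RNA integrity is almost identical, and post-mortem intervals are similar. The moderate degradation is shared by all groups, and short TaqMan amplicons normalised to three references tolerate it well. Tissue quality is therefore unlikely to generate a substantial difference. RNA integrity and post-mortem interval can enter as routine covariates, with a pH-adjusted estimate shown alongside.

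Significant differences will be read as real differences in relative midbrain transcript abundance and reported as fold changes with 95% confidence intervals. An increase confined to high-inflammation cases will indicate association with that subgroup, while a similar increase in both case groups will indicate association with schizophrenia generally.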